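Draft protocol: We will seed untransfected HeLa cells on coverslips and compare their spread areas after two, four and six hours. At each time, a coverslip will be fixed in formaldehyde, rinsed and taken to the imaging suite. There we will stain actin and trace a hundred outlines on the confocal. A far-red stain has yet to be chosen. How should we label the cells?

Comments: Every sample will receive a probe that binds the structure responsible for its shape, which can turn a supposedly native measurement into a treated one. In living HeLa cells, SiR-actin can cause blebs and aggregates at 100 nM over six hours, probably by stabilising filaments, and verapamil can bring blebbing within an hour.

That distortion requires a cell that can still contract and rearrange its actin. Yours will be fixed before they meet the dye, so their outlines are already set. Ordinary SiR-actin suits this job, being bright and resistant to washing.

1. Fix and rinse each coverslip as planned.
2. Stain with 500 nM SiR-actin, for the same time throughout.
3. Wash off the unbound dye.
4. Image with identical settings and measure the areas.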